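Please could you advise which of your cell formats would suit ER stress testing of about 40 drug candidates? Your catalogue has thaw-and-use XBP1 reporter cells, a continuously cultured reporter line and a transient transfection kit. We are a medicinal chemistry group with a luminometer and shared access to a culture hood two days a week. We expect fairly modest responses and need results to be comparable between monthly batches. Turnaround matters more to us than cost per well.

I would choose the thaw-and-use cells, reserving one lot for the whole project. They fit your hood access and avoid the passage drift and transfection variability that can obscure modest responses.

1. Seed white 96-well plates on your first hood day and dose 24 hours later, ideally booking consecutive days. Keep that interval fixed between batches, since plating alone can temporarily trigger XBP1 splicing in some cells and could mask weak hits.
2. Test in triplicate at several concentrations, such as 0.1 to 30 µM, with matched DMSO at 0.3% or less.
3. Read at about 6 hours, piloting 24 hours too.
4. Normalise each plate to vehicle and a thapsigargin reference.
5. Check viability in parallel and counterscreen hits for luciferase interference, which can raise or lower the signal.

The continuous line is better for sustained high throughput with regular hood access, and transfection only if you need a particular cell type.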